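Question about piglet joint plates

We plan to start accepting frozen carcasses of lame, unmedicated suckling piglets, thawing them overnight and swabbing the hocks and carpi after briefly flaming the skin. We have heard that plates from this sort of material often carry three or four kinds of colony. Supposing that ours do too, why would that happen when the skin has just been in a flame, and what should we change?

What you have heard is right. After 2–4 seconds of flaming alone, expect mixed growth from around two out of three joints in thawed suckling piglets.

The cause is less certain than the effect. The leading explanation is that some skin contaminants survive the flame and are carried into the joint. This fits the fact that mixed cultures are about half as common when alcohol is used first, but more practised technique could account for some of that improvement. Freezing might also let bacteria through the skin, and they might multiply before necropsy or during thawing. Both ideas remain unproven.

You do not need to settle the cause to improve the samples.

1. Treat the skin over each joint with 70% alcohol, then cap the bottle and move it aside.
2. Apply the flame for 2–4 seconds.
3. Cut in with a sterile blade, and rub the swab on the synovial membrane without touching the skin edges.
4. Note the appearance of the joint, the number of colony types and how heavily each grows.
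5. Count the mixed cultures in each batch. Nearly a third is normal with this preparation.

If the share stays well above that, swab the treated skin immediately before the incision. Growth from that swab shows that organisms are surviving on the surface. If it is clean, the first thing to try is having the farm vet aspirate joint fluid under sedation or straight after euthanasia, although this has not been shown to give cleaner cultures.

Take care with the reports as well. Most normal-looking joints in these piglets grow something, so a positive plate is insufficient to diagnose arthritis. This matters especially for Staphylococcus hyicus, which is convincing when it grows pure and in moderate or large amounts from an inflamed joint. Write alcohol before flame into your procedure from the first submission, and report every culture alongside its lesions.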